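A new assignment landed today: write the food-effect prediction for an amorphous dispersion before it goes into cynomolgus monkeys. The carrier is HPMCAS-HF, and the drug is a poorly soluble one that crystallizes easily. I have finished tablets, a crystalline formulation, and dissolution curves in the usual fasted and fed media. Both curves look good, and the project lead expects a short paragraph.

What does the fed curve actually cover? It was run at pH 5.8, whereas these animals reportedly range from about 5 to 6 after a meal and can take five hours to empty their stomachs. Toward pH 5 the carrier will take up water with very little dissolving. If the drug crystallizes meanwhile, I can't count on the lower gut to rescue it. So my priority is the acidic end.

1. I'll make FeSSIF-V2 at pH 5.0, 5.5, 5.8 and 6.0 with the composition otherwise fixed. Each gets its own triplicate run, with FaSSIF as the fasted comparator and the crystalline formulation as the control.
2. I'll measure crystalline solubility, Cs, in every medium and plot S = C/Cs, where C is dissolved concentration. Loading must be at least about twice Cs, or I couldn't see a failure to supersaturate.
3. I'll follow finished tablets for about five hours at 75 rpm. Going to 150 could hide gelling or sluggish disintegration.
4. Other tablets will go through gastric medium first, since just an hour there can start crystallization.
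5. I'll collect whatever remains for powder X-ray diffraction or microscopy, to learn whether the drug is merely slow to emerge or has crystallized.
6. I'll judge all four pH values together. If S lingers at or under roughly 1 at 5.0–5.5 and the control is steady across pH, I won't write it off as an artifact. My paragraph will say that food may cut AUC and Cmax and make Tmax far later and more erratic. Crystals would add weight. Supersaturation at every pH would lower my concern.
7. I'll request a fed/fasted crossover with the control, sampled to 48 hours with draws between 8 and 24. A lag well beyond the control's would implicate the formulation.

I won't promise a percentage. The evidence is narrow, the pH explanation hasn't been confirmed in the gut, and it may not carry over to dogs or people.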